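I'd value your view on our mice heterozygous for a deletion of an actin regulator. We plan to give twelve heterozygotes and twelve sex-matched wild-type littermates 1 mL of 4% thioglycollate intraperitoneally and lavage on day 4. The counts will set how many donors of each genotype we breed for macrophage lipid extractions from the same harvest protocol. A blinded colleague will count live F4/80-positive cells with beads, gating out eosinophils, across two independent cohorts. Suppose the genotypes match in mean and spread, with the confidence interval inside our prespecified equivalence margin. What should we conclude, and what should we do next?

That result would answer your breeding question directly, because you are measuring yield under the very protocol that will supply the extractions. A day 4 thioglycollate lavage typically gives something like ten to twenty million macrophages. If mice vary by about 30%, twelve per genotype would pin the difference to within about 25% either way. An interval inside your margin would therefore be positive evidence of similar yield, and a true shortfall of 10% would amount to only one extra donor in ten.

The tempting worry is that an actin defect could slow early recruitment and be hidden by day 4, or that reduced entry could be offset by reduced exit. Altered adhesion could likewise change the fraction that washes out. These possibilities would matter for a claim about migration, but your donor requirement depends on the cells that reach the tube, however they got there.

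Miscounting also seems unlikely. Eosinophils express F4/80 and can be a sizeable share of this exudate, but you exclude them. Surviving resident macrophages, starting from only a million or so, would be a minor contribution and would be in your extraction harvests anyway. Beads, blinding and two cohorts cover the main counting and batch risks. Heterozygous cells could differ in size or lipid content, but a million macrophages should provide tens of micrograms of lipid, so a modest difference is unlikely to leave an ordinary analysis short.

I would conclude that the genotypes give equivalent recoverable macrophage yields on day 4, within your margin, without extending that to normal motility or lipid composition. Breed equal numbers of each, using the pooled mean and spread to set how many donors each extraction needs, and proceed with the harvest protocol unchanged.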